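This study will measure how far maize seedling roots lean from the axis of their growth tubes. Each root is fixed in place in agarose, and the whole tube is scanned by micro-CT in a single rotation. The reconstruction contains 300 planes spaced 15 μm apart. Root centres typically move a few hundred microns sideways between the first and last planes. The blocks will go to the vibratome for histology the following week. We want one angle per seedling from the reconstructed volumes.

**Planned analysis.** Angles will be measured directly from the reconstructed coordinates.

A steady sideways displacement of this size would be ambiguous in a volume built by alternately imaging and cutting a block. There, small offsets can accumulate between planes and imitate a lean, so an independent reference such as embedded spheres is needed. Our planes are all reconstructed together from the same projections of an intact specimen. Cutting happens afterwards and cannot affect them. We will therefore add no beads and fit no plane offsets.

After the routine check for motion artefacts, we will segment each root and calculate its centroid in every plane. Coordinates will be converted to microns using the scanner's calibration. We will fit a straight line through the centroids to obtain the unit direction vector u, and fit a cylinder to the tube wall to obtain its unit axis v. The lean is arccos(|u · v|).

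Visibly curved roots will be flagged. We will report the distribution of angles, treating each seedling as one replicate.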